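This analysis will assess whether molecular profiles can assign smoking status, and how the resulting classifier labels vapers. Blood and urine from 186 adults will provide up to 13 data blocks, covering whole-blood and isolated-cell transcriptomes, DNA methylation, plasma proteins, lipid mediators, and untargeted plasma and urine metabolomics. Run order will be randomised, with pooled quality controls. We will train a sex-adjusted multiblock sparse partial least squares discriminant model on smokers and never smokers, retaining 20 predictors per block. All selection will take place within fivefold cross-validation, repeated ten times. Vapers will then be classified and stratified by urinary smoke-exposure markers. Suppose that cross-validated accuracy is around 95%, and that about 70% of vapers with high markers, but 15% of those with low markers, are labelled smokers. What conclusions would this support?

With selection kept inside the folds and run order randomised, I have little reason to distrust the accuracy. What I need to think about is how vapers differ from the two training groups.

Nicotine comes first. Untargeted metabolomics will detect cotinine and its relatives, which separate smokers from never smokers but also come from vaping. Could the model simply be detecting nicotine? If so, most nicotine-using vapers should be labelled smokers whatever their smoke exposure. Provided the stratifying markers reflect combustion, as acrylonitrile metabolites do, a rate of only 15% in the low group argues against that dominating.

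Many vapers are also former smokers, and some methylation changes persist for years. That could explain part of the 15%, as could ordinary classification error. To produce a 55-point gap, though, smoking history would have to differ greatly between strata and outweigh the blocks that respond to current exposure. Continued smoking is the simpler explanation.

Finally, the urinary markers may overlap with the metabolomic predictors, making some agreement automatic. Metabolomics supplies only a minority of the blocks, and smoking has strong methylation and transcript signatures, so I doubt that overlap creates the whole pattern. Refitting without those blocks would show how much reflects the body's response, and I would do that before calling the markers independent validation.

I would conclude that molecular profiles distinguish smokers from never smokers with about 95% accuracy in this population, and that vapers' labels largely track their smoke exposure. High-marker vapers mostly resemble smokers, most plausibly through dual use, while low-marker vapers mostly fall on the never-smoker side. Because the model must choose between two labels and was never trained on vaping, those labels show neither that vaping causes smoking-like harm nor that it is harmless.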